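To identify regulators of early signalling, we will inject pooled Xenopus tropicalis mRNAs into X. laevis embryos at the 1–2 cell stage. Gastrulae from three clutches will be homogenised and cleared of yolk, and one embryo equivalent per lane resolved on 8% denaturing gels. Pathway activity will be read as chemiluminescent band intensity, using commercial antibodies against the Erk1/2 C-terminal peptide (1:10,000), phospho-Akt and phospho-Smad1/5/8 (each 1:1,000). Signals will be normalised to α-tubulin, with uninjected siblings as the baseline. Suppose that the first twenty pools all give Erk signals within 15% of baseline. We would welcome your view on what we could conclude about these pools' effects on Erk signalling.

Let's write down what each antibody sees. The Akt and Smad antibodies recognise phosphorylated forms, but the Erk antibody recognises a C-terminal peptide. Erk is switched on by phosphorylation of the TEY motif in its activation loop, and the C-terminus is present whether or not that has happened. We are therefore measuring total Erk.

Does comparison with siblings rescue this? Suppose a pool raises the active fraction from 5% to 50%. Both lanes still contain the same amount of Erk, much of it maternally supplied, and the same tubulin, so our normalised ratio stays near one despite tenfold activation. Binding to unphosphorylated Erk is enough to hide the entire effect. Phosphorylation can slightly retard Erk in a gel, but band intensity on an ordinary 8% gel does not capture that reliably.

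We might also worry about binding to unrelated frog proteins. Erk is highly conserved, however, and a clean band near 42 kDa would make that a minor concern. Even perfect specificity for Erk would leave us blind to its activity.

We can conclude only that these twenty pools did not appreciably change Erk abundance relative to tubulin. Any of them could still contain a strong activator or inhibitor of Erk signalling. We should reprobe or rerun them with an antibody against dually phosphorylated Erk1/2, using lysates prepared with phosphatase inhibitors, and divide that signal by total Erk. Embryos with added FGF activity and embryos treated with a MEK inhibitor would confirm that we can detect changes in both directions.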